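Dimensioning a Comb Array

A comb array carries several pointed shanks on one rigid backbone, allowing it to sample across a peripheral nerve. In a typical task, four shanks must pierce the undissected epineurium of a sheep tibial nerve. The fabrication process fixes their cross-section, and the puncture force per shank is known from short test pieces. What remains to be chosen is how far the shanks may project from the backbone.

Limit each shank's length to L = (π/2)√(EI/F), where EI is its smallest bending stiffness and F its puncture force. This is the fixed-free condition, K = 2. Assuming pinned tips would permit nearly triple the length, but points can slide down the nerve's flanks and the whole nerve can shift, cutting buckling loads about eightfold. Apply the safety margin afterward. If the shanks cannot then reach their target, stiffen them with ribs and retain K = 2. Support comes only from excised ganglia, so watch prototypes enter fresh nerve before committing.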